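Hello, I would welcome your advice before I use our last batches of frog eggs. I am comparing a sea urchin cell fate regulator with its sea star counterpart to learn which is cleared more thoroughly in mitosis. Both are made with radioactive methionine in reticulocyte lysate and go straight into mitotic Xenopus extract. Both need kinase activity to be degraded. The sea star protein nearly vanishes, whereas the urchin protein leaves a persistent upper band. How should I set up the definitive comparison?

Before attributing that difference to the species, find out whether it depends on how the proteins were made. Reticulocyte kinases may phosphorylate either one during translation. Where intermediate phosphorylation invites destruction and hyperphosphorylation prevents it, a preloaded protein escapes more often. This has been shown for just one muscle transcription factor, so test both of yours.

1. While translating, equilibrate spin desalting columns with a cutoff near 6 kDa in 20 mM Tris-HCl, pH 7.5.
2. Split each translation three ways. Leave one part alone, and incubate the others for 30 minutes at 37°C with either alkaline phosphatase agarose or plain agarose. Titrate the enzyme beads until only the fastest band remains. Avoid soluble phosphatase, which would keep working in the extract.
3. Put every part through a column to take out beads and free methionine, then run the inputs in adjacent lanes.
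4. Add 2 µL of each, at similar radioactivity, to 18 µL of the same extract at 25°C. Withdraw 2 µL samples from zero to 60 minutes. Include interphase and proteasome-inhibited controls.
5. Calculate the fraction remaining as the signal in all forms divided by that signal at time zero. Compare endpoints as well as rates.
6. Confirm that the shifts are due to phosphate by treating immunoprecipitated protein with lambda phosphatase.
7. To examine the upper band, generate it in extract with 1 µM microcystin and dilute tenfold into fresh extract with or without the inhibitor. A reversibly protected form persists with microcystin but shifts down and is degraded without it.
8. Repeat across extracts, holding the lysate lot, lysate fraction, calcium and EGTA constant.

If treatment delays the urchin protein's upper band and shrinks its residue, compare the species using treated preparations of both. If it changes neither protein's behavior, your original comparison stands and you can drop the extra step.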